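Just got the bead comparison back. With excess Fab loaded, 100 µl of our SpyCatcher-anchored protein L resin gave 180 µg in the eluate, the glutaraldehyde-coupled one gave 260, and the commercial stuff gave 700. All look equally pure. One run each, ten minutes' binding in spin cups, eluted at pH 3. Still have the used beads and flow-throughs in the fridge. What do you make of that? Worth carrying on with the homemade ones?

Yes, they're worth another round. At 1.8 and 2.6 mg/ml against 7, both work, probably with less accessible ligand than the commercial resin. Single runs can't reliably rank your two.

First, boil equal samples of the used beads in SDS buffer and run them beside the eluates and flow-throughs. Substantial retained Fab means incomplete elution, so try glycine at pH 2.5, neutralizing immediately. If the beads are clean, compare ten minutes' binding with an hour, in duplicate. An improvement means slow binding, while no change points to ligand density. In that case, couple more protein L, measuring its uptake in nmol per ml. Bulky anchors may fill the beads at a density too low for better orientation to compensate, so if the SpyCatcher resin takes no more, favour dense chemical coupling.

If capacity stays low, three to four times more homemade resin should do for routine preps. Buy commercial when concentrated eluate or your time matters more.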